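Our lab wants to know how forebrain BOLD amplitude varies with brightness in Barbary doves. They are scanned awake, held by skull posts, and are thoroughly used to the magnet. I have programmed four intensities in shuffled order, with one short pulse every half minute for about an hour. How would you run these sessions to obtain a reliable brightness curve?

Make each pulse worth staying awake for, because a dove dozing behind closed lids won't receive your intended brightness. After an approved night without water, deliver an identical sip during every pulse, whatever its intensity, and restore water afterward. Pigeons take about 0.2 ml, so scale down for doves.

Firm fixation should make drinking motion negligible. Monitor the jaw and read amplitudes from the visual entopallium, remembering that they include any water contribution. This advice comes from practical experience with pigeons, so first verify that your doves keep drinking and stay still.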